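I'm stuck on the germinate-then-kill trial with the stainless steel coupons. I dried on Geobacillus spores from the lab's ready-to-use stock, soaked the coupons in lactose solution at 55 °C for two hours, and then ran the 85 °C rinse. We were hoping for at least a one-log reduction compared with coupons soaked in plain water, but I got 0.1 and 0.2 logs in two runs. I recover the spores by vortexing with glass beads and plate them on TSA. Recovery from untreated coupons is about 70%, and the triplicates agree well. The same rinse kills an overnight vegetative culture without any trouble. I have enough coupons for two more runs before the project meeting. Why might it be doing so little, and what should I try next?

Most likely the spores aren't germinating, so they survive the rinse. You mention no activation, and lactose alone may be a weak trigger. Save the coupons until it works in tubes.

1. Compare untreated, boiled (30 minutes) and nitrite-treated spores (0.2 M sodium nitrite, pH 8, 17 hours, 30 °C, then washed).
2. Give each two hours at 55 °C in water, lactose or tryptic soy broth, plating before and after your 85 °C treatment. A kill only with broth implicates the germinant.
3. Check the stock's history, since storage may blunt germination. Either ethanol purification or boiling can activate these spores, but boiling after ethanol can almost abolish the lactose response. If the stock has already had both, or everything fails, try fresh water-washed spores, boiled once.

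Run the best condition on coupons beside a tube control to reveal any drying effect, then repeat to confirm. Report any preactivation, since real cleaning would need that step too.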